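Inflating an isolated mouse colon while recording its nerves is meant to show whether a drug quiets sensory firing. I read that blockers of the peptide substance P look useless during brief inflation, probably because little peptide is released. They do reduce firing during longer, stronger inflation.

Rebuilding DNA repair from purified proteins has a similar weakness. A mutant that fails in cells can perform normally at ordinary salt, yet falter with slightly more, possibly because low salt steadies its weakened contacts. Both tests go too easy on the component being judged.

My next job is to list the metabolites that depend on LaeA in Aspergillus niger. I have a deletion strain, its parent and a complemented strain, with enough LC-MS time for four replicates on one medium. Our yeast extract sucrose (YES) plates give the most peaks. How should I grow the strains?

I too would be judging a component in one favourable setting, where its loss may cost nothing. LaeA corresponds to the peptide or the protein contact, and YES to the brief inflation or forgiving buffer. My list would come out too short.

The reading cannot choose a medium for me, and the fungal mechanism is unknown. But asperrubrol, atromentin and JBIR86 are known to persist without LaeA on YES and to require it on Czapek yeast autolysate (CYA) agar. I'll use CYA, which sacrifices few compounds, for seven days at 25 °C in darkness. Then I'll extract three plugs per plate and check that complementation restores each lost peak.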